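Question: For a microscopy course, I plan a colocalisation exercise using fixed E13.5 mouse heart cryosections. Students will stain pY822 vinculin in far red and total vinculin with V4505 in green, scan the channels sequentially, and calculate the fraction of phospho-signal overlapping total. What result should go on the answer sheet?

Best answer: Your "total" rests on one recognition site, and such detectors overlook forms that don't present the expected feature. A short PCR assay for papillomavirus integration, for example, misses viral genomes broken outside the stretch it examines. Here V4505 is the narrow detector, and students expecting complete overlap would conclude that their staining had failed.

Write "little overlap", without a number, since no coefficient is established. At this stage pY822 is mostly in cytoplasmic puncta, which V4505 and V9131 both miss, possibly owing to altered conformation. Have students locate it using alpha-actinin for cardiomyocytes and N-cadherin for junctions. To test its authenticity, supply non-phosphorylatable Y822F sections or, less conclusively, phosphatase-treated ones.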